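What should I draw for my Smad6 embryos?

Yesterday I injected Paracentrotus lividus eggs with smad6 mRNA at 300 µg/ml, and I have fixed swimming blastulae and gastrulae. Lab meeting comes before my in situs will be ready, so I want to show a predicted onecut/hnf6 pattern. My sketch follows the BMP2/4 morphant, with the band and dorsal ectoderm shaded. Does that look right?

Shade the ventral ectoderm as well. Your sketch fits doses under about 180 µg/ml, where Smad6 selectively inhibits BMP. Past about 220 µg/ml, it also suppresses the Nodal response that keeps onecut/hnf6 out of the ventral side, so expect something resembling a Nodal morphant.

Those cutoffs are approximate, so test the prediction by probing your blastulae for chordin, a direct Nodal target. If it is absent, expect staining throughout the gastrula ectoderm. If it remains while msx disappears, your original drawing applies. Losing msx alone would fit either picture.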